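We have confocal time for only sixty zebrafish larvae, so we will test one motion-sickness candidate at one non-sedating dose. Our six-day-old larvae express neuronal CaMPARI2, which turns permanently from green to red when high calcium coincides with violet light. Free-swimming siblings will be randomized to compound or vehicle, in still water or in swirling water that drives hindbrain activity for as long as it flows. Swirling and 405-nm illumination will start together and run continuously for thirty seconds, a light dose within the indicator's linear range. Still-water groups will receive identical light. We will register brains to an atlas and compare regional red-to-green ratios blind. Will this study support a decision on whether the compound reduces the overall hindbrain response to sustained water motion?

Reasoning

CaMPARI2 accumulates red signal while high calcium and violet light coincide, so it reports activity summed over the exposure. A brief response could be diluted by a long illumination, but here the hindbrain is driven for as long as the water flows, and flow and light cover the same thirty seconds. The dose is within the linear range, so saturation should not conceal a reduction. Timing within that window is lost, which does not matter for a question about the overall response.

Violet light is visible to larvae and can itself provoke neural activity. The compound might also alter resting calcium. Both contributions appear in the still-water groups, which receive identical light. Comparing the swirling-minus-still difference under compound with the same difference under vehicle therefore isolates the change associated with motion. General sedation is an unlikely explanation at the chosen dose.

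Free-swimming larvae will vary in position, orientation and indicator expression. Movement over thirty seconds tends to average out differences in illumination, and both swirling groups experience the same flow. The red-to-green ratio largely corrects for expression, while randomization, atlas registration and blind analysis guard against systematic differences in selection and measurement. What remains should mostly be scatter between animals.

That scatter matters because sixty larvae leave fifteen in each of four groups. The standard error of the difference between the two motion responses is the within-group standard deviation multiplied by the square root of four fifteenths, or about half a standard deviation. A reduction of about one and a half standard deviations would thus be detected roughly four times in five. Subtle effects could be missed, but marked suppression of a strongly driven response should be visible, which suits a first decision on one candidate.

Go ahead as planned. The measurement matches the question, and there is good reason to expect it to show whether this dose appreciably reduces the overall hindbrain response to sustained water motion.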